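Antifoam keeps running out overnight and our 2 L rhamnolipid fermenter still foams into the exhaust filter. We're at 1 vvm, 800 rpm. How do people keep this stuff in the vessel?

Mostly by sparging less, since rhamnolipid foam at 1 vvm will outrun almost any antifoam supply.

1. Drop to 0.1 to 0.3 vvm and hold dissolved oxygen near 30% with oxygen enrichment. Without oxygen, reduce the air as far as that setpoint allows, and slow any feed.
2. Run the vessel about half full, with a foam breaker or spare impeller in the headspace.
3. Dose antifoam from a larger reservoir in short, probe-triggered pulses. Check that a fouled probe isn't keeping the pump running.
4. Before tonight, fit a sterile 2 to 5 L catch bottle ahead of a fresh exhaust filter, since a wet filter can block and pressurise the vessel.

If it still escapes, let it overflow and pump the collapsed liquid back, or harvest it as enriched product.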